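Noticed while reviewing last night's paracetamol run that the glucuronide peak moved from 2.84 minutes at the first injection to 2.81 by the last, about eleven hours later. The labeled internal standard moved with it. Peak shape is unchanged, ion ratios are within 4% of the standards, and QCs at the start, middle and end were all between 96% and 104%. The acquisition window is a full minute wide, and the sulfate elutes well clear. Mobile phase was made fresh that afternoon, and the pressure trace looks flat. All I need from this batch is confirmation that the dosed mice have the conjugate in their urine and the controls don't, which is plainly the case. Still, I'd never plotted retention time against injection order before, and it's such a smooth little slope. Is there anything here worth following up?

No, there's nothing here that needs following up. A shift of 0.03 minutes is about two seconds, or 1%, over eleven hours, which is ordinary drift. The internal standard moved with the analyte, and the ion ratios and QCs held, so your identification stands.

Smooth slopes like that usually come from a slight change in column temperature or mobile phase composition overnight, or from the column settling as it sees more matrix. You'd find one in many good batches if you plotted them.

Go ahead and report the glucuronide as present in the dosed mice and not detected in the controls.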